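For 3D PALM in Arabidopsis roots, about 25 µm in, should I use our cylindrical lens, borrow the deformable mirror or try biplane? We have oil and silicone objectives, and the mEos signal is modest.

I'd start with your cylindrical lens on the silicone objective. At 25 µm, your biggest avoidable loss is spherical aberration, and silicone oil matches cytoplasm much better than standard immersion oil does. That should outweigh the oil objective's higher NA, and it uses equipment you already know.

Mount the root close against a 170 µm coverslip and adjust the correction collar at your working depth. Keep the astigmatism mild, since stronger shaping spreads your limited photons, and aim for pixels of 100–130 nm. Calibrate on 100 nm beads in agarose at a similar depth or, better, estimate the PSF from the blinks with INSPR or uiPSF, because cell walls add distortions that beads in gel miss.

Start with 30–50 ms exposures and around 0.5–2 kW/cm² at 561 nm, using less for live roots, and raise the 405 nm light just enough to keep blinks sparse. Background may limit you more than brightness, so use inclined illumination through a small field. Image a root without mEos at the same settings to see how many false detections you get. Expect roughly 25–40 nm lateral precision and two to three times worse axially, over a little under a micron of depth.

Borrow the mirror if spots remain lopsided or smeared after collar adjustment, or if they look good in the epidermis but most fits fail at 25 µm. It can correct the aberrations from the root's curvature and supply the astigmatism itself. If you pair it with the oil objective, expect to need more astigmatism at depth than at the coverslip, since leftover higher-order spherical aberration makes spots rounder and weakens z encoding. The mirror also costs some light and alignment time, won't remove scattering, and is hard to tune on dim blinks, so you'll want a bright bead or similar reference nearby.

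Biplane is worthwhile mainly if it's already installed and you need a little more axial range. It splits your modest signal between two images and doesn't correct aberrations. If you only get a couple of hundred photons per molecule, I'd switch to 2D PALM or shallower cells, since none of the three will give useful z.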